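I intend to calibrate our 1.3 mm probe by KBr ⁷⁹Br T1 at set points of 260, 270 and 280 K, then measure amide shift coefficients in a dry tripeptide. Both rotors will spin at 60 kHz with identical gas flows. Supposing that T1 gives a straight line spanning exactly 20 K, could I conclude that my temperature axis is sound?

Most people would worry about frictional heating, but calibrating at the same speed and flows already includes it.

What concerns me is that all the evidence comes through one way of measuring. A method can be perfectly consistent with itself while carrying an error that appears only when you change methods. In tests for weak gene flow, several small sets of species can agree on a verdict that vanishes when more species are included.

Your straight line offers the same limited comfort. Matching the controller adds nothing, since the sample's offset from the set point need not be constant. If the real span is smaller, your coefficients will be too shallow.

Near room temperature, T1 can report 20 K for a change of roughly 13 K, and can differ from KBr's shift thermometer by about 10 K. Nobody knows why, and not every lab sees it, so test your probe. Record both bromine observables at each set point, then run sealed neat methanol under the same conditions. Use the methanol scale if either KBr span falls within 1–2 K of its span, and don't average in the outlier.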